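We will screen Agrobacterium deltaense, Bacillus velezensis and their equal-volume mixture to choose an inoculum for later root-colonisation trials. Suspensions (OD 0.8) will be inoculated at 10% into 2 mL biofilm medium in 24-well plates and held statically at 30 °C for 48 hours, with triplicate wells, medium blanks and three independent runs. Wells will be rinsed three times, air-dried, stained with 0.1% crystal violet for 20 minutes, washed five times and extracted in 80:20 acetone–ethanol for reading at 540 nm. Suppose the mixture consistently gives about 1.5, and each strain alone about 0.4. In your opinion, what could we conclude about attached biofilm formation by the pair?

The comparison is fair, because all wells start with the same total inoculum by optical density, and the mixture contains only half as much of each strain. Simple averaging predicts about 0.4, and even adding both full single-strain readings gives only 0.8.

Crystal violet binds cells and matrix, and species differ in how much they retain, so could the increase reflect staining alone? The mixture contains the same two organisms that each read 0.4, and the same amount of material would have to bind nearly four times as much dye. Modest staining differences cannot plausibly do that, and extra matrix would itself be extra biofilm. Identical washing, medium blanks and three consistent runs make handling an unlikely explanation.

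The pair therefore forms substantially more attached biofilm than either strain alone, consistent with synergy under these conditions. Report this as a roughly fourfold increase in crystal violet staining, and take the mixture forward to the root-colonisation trials.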